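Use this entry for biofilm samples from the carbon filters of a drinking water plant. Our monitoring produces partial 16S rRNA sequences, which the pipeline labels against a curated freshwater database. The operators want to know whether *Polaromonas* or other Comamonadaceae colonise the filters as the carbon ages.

Each read borrows its name from aligned references, so their errors carry through. *Polaromonas* relatives can hide under Lhab-A2, a label shared with *Limnohabitans*.

1. Add near-complete cultured references from every neighbouring genus, so misplaced sequences can find their relatives.
2. Remove gaps and realign references with reads, because small inherited errors can blur close genera.
3. Build full-length and amplicon-length trees, since reliable groups should survive trimming.
4. Name genera only for stable groups, leaving others at family level.

The error rate in filters is unknown, so compare old and new assignments.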